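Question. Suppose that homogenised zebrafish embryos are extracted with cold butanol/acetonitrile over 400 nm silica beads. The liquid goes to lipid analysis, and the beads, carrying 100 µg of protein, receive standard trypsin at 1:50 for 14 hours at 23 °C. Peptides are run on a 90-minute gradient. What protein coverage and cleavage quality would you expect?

Model answer. The enzyme must work its way into a solid. Whenever a reagent enters material poorly, whatever lies inside is undercounted. Nematode larvae, for example, can stain falsely negative until their cuticle is digested enough to admit antibodies.

Here the solvent clumps protein onto the beads, and trypsin may reach only part of it. I would suspect a shortened protein list, yet few missed cleavages, since that score describes only the peptides recovered.

With cultured cells, this overnight digest finds 20–25% fewer proteins than rapid trypsin at 60 °C, despite having the fewest missed cleavages. Poor access is an untested explanation, and embryos need their own check. I would split the homogenate and give half the bead preparations heat-stable rapid trypsin in its own buffer, at 1:10 for 40 minutes, shaking at 60 °C. With four replicates each at equal protein input, I would choose by identifications, sequence coverage and reproducibility, treating missed cleavages as secondary.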